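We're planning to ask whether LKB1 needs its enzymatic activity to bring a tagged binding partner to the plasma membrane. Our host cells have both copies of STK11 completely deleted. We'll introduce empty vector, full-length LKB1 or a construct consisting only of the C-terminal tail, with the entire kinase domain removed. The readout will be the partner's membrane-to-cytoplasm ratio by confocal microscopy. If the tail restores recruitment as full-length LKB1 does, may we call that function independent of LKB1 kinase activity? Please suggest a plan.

Rescue supports kinase independence when the rescuing protein has no catalytic activity and the cell has no other source of that kinase. The reading goes wrong with a point mutant such as K78I, which keeps its kinase domain and reportedly about 10% of its activity. Your tail construct has no kinase domain, and your cells have no STK11 gene. There is no LKB1 activity left to account for a rescue, so you can use the standard interpretation and keep your three lines.

1. Introduce the three constructs into the same batch of host cells, using the same backbone and selection. Aim for comparable expression of the two LKB1 proteins, as in any rescue. For the routine expression blot, use a shared tag or an antibody against the C terminus, so that both are recognized.

2. Plate the lines at equal density and process them together. Cell contacts and cell shape can affect how a membrane signal looks, so keep these conditions alike.

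3. Include a membrane marker, and collect images with fixed settings and no saturated pixels. Choose fields using the marker channel, without looking at the partner.

4. Draw membrane and cytoplasmic masks by the same rule in every image. Subtract background from each, and divide the mean membrane intensity by the mean cytoplasmic intensity for each cell.

5. Repeat the experiment on independent cultures. Summarize the cells within each repeat, and use the repeats as the units for statistics.

6. Compare full-length LKB1 with empty vector to establish the size of the rescue. Then express the tail's effect as (tail − empty vector) / (full length − empty vector), with a confidence interval.

If the tail restores recruitment as the full-length protein does, report that the tail is sufficient and that recruitment in these cells does not require LKB1 kinase activity.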